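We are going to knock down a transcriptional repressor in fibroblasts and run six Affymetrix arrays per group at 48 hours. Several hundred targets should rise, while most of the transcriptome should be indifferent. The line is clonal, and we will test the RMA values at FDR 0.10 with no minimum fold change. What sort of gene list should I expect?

Your design combines a one-sided response with a test sensitive to tiny offsets. Whenever data are adjusted to look alike overall, a surplus of real increases probably gets partly redistributed onto things that never moved. The resulting bias can differ between weak and strong signals, and averaging replicates won't remove what they share.

Your released targets are that surplus, and clonal cultures should give the low variance that lets a bias reach significance. You may therefore get the real targets plus a long tail of modest changes, much of it artifact, which would suggest a far broader role for the repressor than it has. I can't predict the tail's size or direction. If the distortion varies among replicates, you could instead miss real targets.

Before reading the list, find out whether RMA has left intensity-dependent skew. Draw an M-versus-A plot, showing the difference of group log2 means against their average, and mark the significant genes. Be suspicious if they ride along a bend. Look at each array against the 25% trimmed mean of all arrays as well.

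To correct skew, rank the non-control probe sets within arrays and shed those with the most variable ranks across all twelve, in four equal rounds with re-ranking, until 5,000 remain. Fit a lowess curve per array to these alone (span 0.25), subtract it from every probe set, and retest. Compare the two lists, treating vanished hits as suspect rather than disproved.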